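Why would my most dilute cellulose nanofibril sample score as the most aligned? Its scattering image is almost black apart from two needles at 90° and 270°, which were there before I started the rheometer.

The score is almost certainly measuring the needles, which are probably stray light from the glass or optics. Most alignment scores are normalised by total intensity, so when the sample barely scatters, a fixed streak dominates. Loading can align fibrils, but that usually gives broad lobes that fade at rest in a dilute suspension.

Record water in the same cell with the same beam position, polarizers, exposure and gain. Repeat at several rotations of the lower plate, and ideally the upper, since a single blank may catch a clean patch of glass. If the needles appear in any blank, check these in order:

1. Dust, scratches or wipe marks on the glass can give streaks that move or blink as you turn the plate, even between crossed polarizers. Clean both windows, or shift the beam to a clear spot.
2. A beam clipping the beamstop, its holder or an aperture gives streaks that change when you nudge that part. Recentre it.
3. Camera blooming or smear follows the pixel columns from a very bright spot. Block the direct beam fully or attenuate the laser.

If every blank is clean, reload and look for a stray fibre in the beam. Needles that also survive cleaning and respond reproducibly to shear may be real, so don't mask those.

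If the blanks confirm an artifact, subtract the background from your existing data, mask each needle to its full width in the blanks, and rescore every concentration identically. Subtraction alone won't cancel a streak that varies with plate angle. Fit only the unmasked angles, because zeroing pixels creates anisotropy of its own. Real alignment may lie under that mask, so removing the streak is the better fix. If the dilute sample remains indistinguishable from water even with longer exposures, report its alignment as below detection.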